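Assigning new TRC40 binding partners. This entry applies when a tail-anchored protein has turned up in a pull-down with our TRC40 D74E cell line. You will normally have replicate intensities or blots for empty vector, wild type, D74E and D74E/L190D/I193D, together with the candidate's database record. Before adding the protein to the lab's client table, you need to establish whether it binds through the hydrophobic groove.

1. Record any histidine near the middle of the transmembrane segment. It predicts retention by L190D/I193D, whose negative patch may accept some segments while excluding ordinary ones. Do not use backup pathways to predict retention, because even clients that have them lose binding.

2. Repeat the pull-down with D74E/L190K/I193K added. The aspartate mutant alone cannot distinguish binding to an altered groove from binding elsewhere, so discarding everything it retains can lose real clients.

3. Use ultracentrifuged cytosol without detergent or crosslinker to preserve native soluble complexes.

4. Normalize client to bait and compare with D74E, noting gains too. Confirm by blot, since mass spectrometry may show only about a twofold drop for a real client.

5. Enter "ordinary groove binding" for loss with aspartates. Enter "probable charge-sensitive groove binding" for retention with aspartates and loss with lysines. Enter "possible other mode" only when both mutants retain the protein.

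6. Mutate the histidine before attributing retention to it. The pattern comes from a few related golgins, and its mechanism is unproven.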